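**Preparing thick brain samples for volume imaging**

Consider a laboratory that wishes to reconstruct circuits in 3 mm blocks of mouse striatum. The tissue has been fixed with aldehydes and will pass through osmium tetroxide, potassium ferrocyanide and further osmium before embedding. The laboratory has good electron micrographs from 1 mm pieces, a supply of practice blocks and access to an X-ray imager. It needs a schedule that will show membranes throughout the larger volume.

The first two baths must be timed on different principles. Osmium penetration roughly obeys t₂ = t₁(x₂/x₁)², where t is time and x is depth. Since a 4 mm punch takes about 22 hours in buffered 2% OsO4 at room temperature, 3 mm takes a little over 12.

Ferrocyanide cannot be scaled automatically in this way, because it can extract deposited osmium. The exterior loses stain before the interior has been treated. A brief bath can therefore leave gradients, whereas a very long one at room temperature can make tissue disintegrate.

No universal time limit resolves this. Some laboratories report damage beyond about 12 hours, but 17–22 hours at room temperature followed by additional osmium can produce strong, uniform contrast in 2 mm brain blocks. Evidence on when damage begins is sparse.

Where a validated protocol fits the sample, use it from beginning to end, including its later osmium steps. Otherwise, proceed as follows.

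1. Cut open a practice block to verify that osmium has reached its centre.
2. Place others in buffered 2.5% potassium ferrocyanide at room temperature. Reasonable trial times are 90 minutes and 6, 12, 18 and 24 hours. Make all subsequent processing identical.
3. If practical, immobilise one block in a sealed vial of the solution and record an X-ray projection about every minute. Correct for illumination and bath background, and plot absorption against depth and time.
4. Measure its height as well. Shrinkage of 2% along every axis increases density by about 6% with no gain in metal.
5. Examine the edge and centre of each block by electron microscopy. This is the decisive step, because X-ray density does not establish membrane contrast. Pallor at the rim or around vessels, or a crumbling surface, suggests overexposure. A low-contrast centre suggests underexposure.
6. Adopt the shortest duration that gives adequate contrast throughout the region to be reconstructed.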